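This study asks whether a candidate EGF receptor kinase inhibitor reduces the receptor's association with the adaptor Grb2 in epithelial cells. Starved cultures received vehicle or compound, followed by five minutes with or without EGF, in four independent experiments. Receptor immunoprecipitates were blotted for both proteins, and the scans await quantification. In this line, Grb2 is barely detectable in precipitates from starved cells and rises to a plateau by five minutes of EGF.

The analysis depends on which way the stimulus moves binding. When a stimulus takes a resting complex apart, an inhibitor can block the release and leave more complex than vehicle, which is easily mistaken for enhanced binding. Here EGF builds the complex, and there is almost no resting complex to preserve. We will therefore use the conventional test for reduced recruitment.

For each lane, we will subtract background and divide the Grb2 signal by the precipitated receptor signal, using exposures within the linear range. The primary comparison will be compound plus EGF against vehicle plus EGF, paired within each experiment. We will apply a paired t test to the log-transformed values and report the fold change with its 95% confidence interval. Unstimulated lanes will confirm that EGF worked on each day.

Input blots and viability measurements will check for protein loss or toxicity. If these are unchanged, a lower ratio will be reported as inhibition of Grb2 recruitment. Receptor phosphorylation will be shown alongside it, since reduced recruitment does not imply that the compound acts at the binding interface.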